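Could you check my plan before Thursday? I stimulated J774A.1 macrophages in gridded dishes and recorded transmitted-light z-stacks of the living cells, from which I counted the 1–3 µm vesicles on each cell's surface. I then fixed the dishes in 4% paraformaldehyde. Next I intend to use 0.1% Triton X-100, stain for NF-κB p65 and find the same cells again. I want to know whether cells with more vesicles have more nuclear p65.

Large extracellular vesicles stay fragile after paraformaldehyde fixation, so detergent can remove them while the parent cell stays put. That matters when they are counted or examined after permeabilization. Such work calls for very dilute detergent, and even then about half may be lost during staining.

Your counts, however, came from living cells and are already recorded. Nothing you do to the dishes now can change them. The stain only has to report nuclear p65, so go ahead with your usual protocol.

1. Permeabilize with 0.1% Triton X-100 in PBS for 10 minutes at room temperature, which gives antibodies access to the nucleus.
2. Wash, block and apply the p65 antibody, followed by the secondary and DAPI. Include an isotype control.
3. Relocate each cell on the grid and image all dishes with the same settings.
4. Subtract background, then divide mean nuclear p65 intensity by mean cytoplasmic intensity.
5. Plot that ratio against each cell's live vesicle count, and check whether the relationship holds across independent experiments.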